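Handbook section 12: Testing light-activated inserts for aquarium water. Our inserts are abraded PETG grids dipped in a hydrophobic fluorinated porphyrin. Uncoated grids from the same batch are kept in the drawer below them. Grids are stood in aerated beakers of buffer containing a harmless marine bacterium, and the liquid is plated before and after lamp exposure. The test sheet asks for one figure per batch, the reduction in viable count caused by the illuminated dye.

Measure the background on coated grids kept in darkness, and compare each surface with itself. Rough bare plastic can take many cells out of suspension, and a hydrophobic fluorinated coating can nearly eliminate that loss. Subtracting the uncoated result then understates killing, by about 0.3 log if bare grids remove half the cells.

1. Run coated and bare grids, each lit and dark, at least in triplicate. Match abrasion, packing, aeration, temperature and sampling times, since these can change counts too.
2. Calculate L = log10(initial count / final count) for each beaker. Independent losses add on this scale.
3. Compare the bare runs. Similar losses implicate the plastic, while extra loss under the lamp indicates light or heat damage.
4. Report [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. This removes each surface's own background, assuming that the losses act independently.
5. If the coated dark loss is negligible and the bare runs agree, credit essentially the full reduction to photosensitization. List the bare loss separately, because even a large one does not discredit the batch.
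6. If the coated dark loss is substantial, or light-induced attachment must be excluded, recover and plate attached cells and compare total survivors. Liquid counts cannot distinguish stuck cells from dead ones.
7. Check the rate by comparing grid openings with √(2Dt), where D is diffusivity and t is time. Passive bacteria, with D near 5 × 10⁻¹³ m²/s, diffuse about 85 µm in two hours. Singlet oxygen reaches less than about 200 nm, so wide openings can slow killing, although cells need not stay attached.
8. Soak coated grids in buffer, then illuminate that buffer with uric acid. Loss of this singlet oxygen probe points to leached dye.

Never skip the coated dark beakers. Evidence for reduced adhesion is narrow, and other organisms or fouled grids may behave differently.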